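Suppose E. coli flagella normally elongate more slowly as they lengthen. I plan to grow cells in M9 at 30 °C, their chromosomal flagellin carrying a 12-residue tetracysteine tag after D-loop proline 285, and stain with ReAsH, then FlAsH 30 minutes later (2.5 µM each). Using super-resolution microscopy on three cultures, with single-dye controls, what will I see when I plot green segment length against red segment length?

Flagellin travels through the filament's central channel and assembles at the distal tip. Red should therefore mark the length present at the first stain, and green beyond it should mark the next 30 minutes of growth.

My first concern would be that every subunit carries the tag, which might hinder export or assembly. However, flagellin is exported largely unfolded, and 12 residues add little to a protein of about 500. The insertion sits in the exposed, variable region, which tolerates substantial changes, away from the terminal regions that drive export and polymerisation. A modest uniform slowdown would only lower the curve. Erasing the trend would take a defect severe enough to make something other than length limit growth, which is unlikely at this position. Comparing motility and filament lengths with the untagged parent would check that.

The other concern is blurring between colours, if leftover ReAsH labels new subunits or FlAsH fills vacant sites in the old segment. Biarsenical binding is stable over this interval without strong dithiol competition, so with ReAsH washed out after staining, you should have a measurable boundary. Faint green on the old segment won't matter if you measure from where the red ends.

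You should see a downward trend, with short red segments carrying longer green tips and long red segments carrying shorter ones, probably flattening towards low values. Expect considerable scatter, including some filaments with no green because they paused or broke. Green length divided by the actual interval between stains gives the mean elongation rate, which will fall as starting length increases.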